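## Proteinase K keeps in water

At 0.2 mg/mL in plain water, proteinase K (PK) stays active for at least 19 days at room temperature or 4°C, so collection tubes for viral RT-qPCR can be filled in advance. In PK water containing nasal fluid, SARS-CoV-2 RNA is stable for three days at room temperature.

The liquid also matters when you skip extraction. More than about 1 μL of Hanks-based transport medium inhibits amplification, whereas PK water allows about 13 μL and improves detection. Purified, concentrated RNA remains more sensitive.

## A workable procedure

1. Prefill tubes with 1 mL of water containing 0.4 mg/mL PK.
2. Add the sample, close the tube, and hold it for up to three days at room temperature.
3. Under appropriate containment, heat the closed tube at 37°C for 30 minutes, then 75°C for 30 minutes.
4. Extract RNA from 140 μL, eluting in 40 μL, or add up to 13 μL directly to a 20 μL reaction.

This heating abolishes detectable infectivity of cultured SARS-CoV-2, with or without PK. Inactivation in tubes containing swabs or nasal fluid is unvalidated, so handle them as infectious until it is confirmed locally.

## Why the RNA may last

Nasal secretions contain RNases, and PK digests RNases, which is a possible explanation. Alternatively, intact virions and dilution may preserve the RNA without help, so prefilling may protect no better than later addition. Either way, it lets you digest and heat samples without opening the tube.

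## Checks and limits

If your system differs or signal falls, compare aliquots of one positive sample held for zero and three days in your PK water. If Cq rises with storage, process samples sooner.

The RNA stability applies to virus-spiked nasal fluid extracted with the QIAamp Viral RNA kit, and the direct-addition volumes apply to BEARmix reactions with V-C-M as the transport medium. Treat patient swabs, saliva, hotter or longer transport, RNA preservation with aged PK, and direct addition after storage as untested. In Tris/EDTA/Tween/DTT buffer, PK keeps at 4°C but loses some activity within three weeks at room temperature.

## The default

Put PK in the water before the sample goes in, process within three days, and heat the tube before opening it.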